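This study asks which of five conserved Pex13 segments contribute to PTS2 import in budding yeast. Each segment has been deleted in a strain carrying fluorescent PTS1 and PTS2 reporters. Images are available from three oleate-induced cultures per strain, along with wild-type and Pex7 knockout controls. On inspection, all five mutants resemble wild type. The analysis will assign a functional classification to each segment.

No segment will be classified as dispensable from the existing images, because excess Pex7 can maintain delivery when its transport cycle is impaired. We will add a matched series in which a tetracycline-responsive riboswitch lowers this carrier.

That series will qualify for analysis only if wild type still imports normally and immunoblots show similar Pex7 levels across genotypes. The initial target is a tenfold reduction. Because support for that figure is limited, we will calibrate it in wild type first.

The primary outcome will be the mutant's deficit in PTS2 peroxisome-to-cytosol ratio relative to wild type at each Pex7 level, with cultures as replicates. A deficit confined to low Pex7, with normal PTS1 import, will be classified as a requirement under limiting carrier. Deficits in both reporters will suggest general impairment.

Every mutant will also be fractionated at native expression. A raised pellet-to-total Pex7 ratio will suggest failed return if it requires Pex18 and Pex21 and largely survives removal of the PTS1 receptors. We will not infer faulty recycling from depletion alone.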